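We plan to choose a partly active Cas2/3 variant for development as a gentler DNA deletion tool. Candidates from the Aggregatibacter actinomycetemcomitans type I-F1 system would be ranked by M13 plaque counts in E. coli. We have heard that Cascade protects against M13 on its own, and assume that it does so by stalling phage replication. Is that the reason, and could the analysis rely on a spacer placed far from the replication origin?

Cascade does suppress M13 plaques in the absence of Cas2/3, with both normal 32-nucleotide spacers and extended ones. The protection depends on target binding, but the step of infection that it blocks is unknown. Stalled replication is thus only a possibility, and gives no basis for trusting a relocated spacer. A plaque ranking could send a dead enzyme into development, and a non-targeting control would miss the error because it removes binding too.

Candidates will instead be ranked by multicopy plasmid transformation. Efficient interference in that assay requires the whole system, although Cascade alone has a substantial partial effect. The additional interference most likely comes from degradation by Cas2/3.

First, each candidate will be expressed with Cascade in BL21-AI, alongside Cascade with empty vector and Cascade with wild-type Cas2/3. All strains will carry one crRNA and receive 0.1 mM IPTG and 0.2% arabinose.

Second, triplicate cultures will be transformed with target and non-target pUC19. For each, L will be log10 of non-target divided by target colonies per microgram.

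Third, we will require the difference in mean L between the two controls to stand clearly above replicate variation. Each candidate's score will be its L minus the empty-vector L, divided by that difference. This subtraction matters most for our goal, since Cascade's partial interference would otherwise look like the moderate enzyme we want.

Fourth, candidates clearly between the controls will be purified and examined on a cleavage gel, which gives direct evidence because purified Cascade does not cut the target. Reactions will contain 5 nM supercoiled target plasmid, 30 nM Cascade, 1 µM Cas2/3 and 1.5 mM CoCl2, and run for an hour at 37 °C. Wild type should nick without ATP and degrade the plasmid with 2 mM ATP and a regenerating system.

Variants that have an intermediate score and also cut DNA will advance to deletion testing.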